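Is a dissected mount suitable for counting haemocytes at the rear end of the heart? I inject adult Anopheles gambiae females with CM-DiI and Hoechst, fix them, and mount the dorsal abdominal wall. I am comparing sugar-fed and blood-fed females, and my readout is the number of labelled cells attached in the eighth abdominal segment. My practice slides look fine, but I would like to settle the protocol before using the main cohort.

CM-DiI is selective for haemocytes in an intact mosquito, but flight muscle fibres also take it up once they are disrupted. Their fluorescence then hides cells in the thorax and first abdominal segment, which is why counts there should be made through the dorsal cuticle before any cutting.

You are counting in the eighth segment, at the far end of the abdomen from those muscles. Intact and dissected preparations give similar counts there, so your mount is suitable. Carry on as follows.

1. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS. Use the same volume for every female, and make a small puncture well away from the eighth segment.
2. Keep the mosquitoes alive for 20 minutes at 27°C so that the haemocytes take up the label.
3. Anaesthetise them on ice and fix them as you did for your practice slides.
4. Separate the abdomen, open it along the sides, and remove the ventral wall and internal organs. Take care to keep the posterior end whole, and avoid scraping the surface you will count.
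5. Rinse gently and mount the dorsal wall flat under a coverslip.
6. Find the eighth segment and count the CM-DiI-positive cells within the same anatomical boundaries on every slide, using Hoechst to confirm nuclei. Code the slides so that you do not know the diet while counting.
7. Record one count per female and compare the two diets, keeping the preparation and microscope settings the same. Check that cells are equally easy to see in both groups.

You may notice bright scraps of muscle at the front edge of a mount, where the thorax was attached. They are too far away to obscure your cells. They would call for a change of preparation only if you later extended your counts to that end.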